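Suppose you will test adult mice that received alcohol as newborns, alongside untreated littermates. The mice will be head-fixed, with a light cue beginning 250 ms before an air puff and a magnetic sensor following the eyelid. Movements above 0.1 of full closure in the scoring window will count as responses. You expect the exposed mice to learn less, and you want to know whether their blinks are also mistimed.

**1. Why might average latency mislead?**

Informal observation suggests that this threshold admits small, random movements. These could form more of the exposed group's detections and imitate bad timing. Weak learning itself need not shift timing.

**2. What should you do first?**

Plot amplitude against latency by group to separate differences in size from differences in timing at equal size. Model onset and peak latency twice, with and without trial amplitude as a covariate. Check the adjusted answer against large responses of comparable size in both groups.

**3. Which model should lead the report?**

That depends on false detections, because small movements might be immature learned blinks, and adjustment could then erase a real alcohol effect. Score stimulus-free stretches with the same threshold, window length and stability rule. Avoid baselines preselected for stillness, which undercount random movements. The stimulus-free rate divided by the cued rate estimates each group's false share.

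Keep the unadjusted model if the two agree or false detections are rare. If exposed mice have a higher false share and adjustment shrinks the gap, put the adjusted model first, with the unadjusted one alongside.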